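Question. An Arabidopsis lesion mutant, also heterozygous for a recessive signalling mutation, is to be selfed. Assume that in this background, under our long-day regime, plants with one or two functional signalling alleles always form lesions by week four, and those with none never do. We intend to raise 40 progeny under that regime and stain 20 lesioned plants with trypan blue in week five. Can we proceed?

Model answer. Scoring too early is not a danger, as lesions appear a week before sampling.

The yield depends on a suppressor behaving recessively, which cannot generally be taken from its reputation. If losing one copy drops a signal below the threshold for cell death, heterozygotes stay clean. This probably explains why the normally recessive sid2 suppresses atips1 dominantly, leaving only a quarter of a selfed family lesioned.

Such a shortfall needs heterozygotes that fail to form lesions. Here they always form them, and this is specified for the very trait, background and regime to be used. Dominance is therefore already established.

The usual expectation of three quarters lesioned applies. Forty plants should give about 30, and at least 24 with roughly 97.5% confidence. Proceed as written and stain 20 of them.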